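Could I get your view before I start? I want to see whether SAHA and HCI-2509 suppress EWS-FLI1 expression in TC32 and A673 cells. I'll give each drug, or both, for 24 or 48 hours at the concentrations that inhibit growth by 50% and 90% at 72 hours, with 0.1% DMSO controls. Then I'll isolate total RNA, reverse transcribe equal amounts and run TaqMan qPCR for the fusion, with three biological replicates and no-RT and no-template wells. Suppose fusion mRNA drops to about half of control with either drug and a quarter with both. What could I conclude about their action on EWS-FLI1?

Equal RNA input mostly means equal ribosomal RNA, so the assay measures fusion transcript relative to that pool. A general transcriptional shutdown could therefore lower the signal, but it would have to remove about half of all mRNA, and three quarters with both drugs, to explain the result. HDAC and LSD1 inhibitors typically move subsets of genes in both directions, so a loss that large is unlikely at 24 hours and the lower dose.

Dying cells are a more credible contributor at the higher dose and 48 hours, because apoptosis degrades mRNA. A fall confined to that condition would be weak evidence, whereas one already present in largely viable cultures would hold. RNA integrity and a few reference transcripts checked for stability under treatment would distinguish these cases.

The supported conclusion is that each drug lowers EWS-FLI1 mRNA and that the combination lowers it further. One half multiplied by one half gives one quarter, so the combined effect matches independent action and does not demonstrate synergy. The result does not establish selectivity, direct action at the promoter, or the cause of growth inhibition. A fusion protein blot and targets such as NR0B1 and NKX2-2 would show whether function falls too.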